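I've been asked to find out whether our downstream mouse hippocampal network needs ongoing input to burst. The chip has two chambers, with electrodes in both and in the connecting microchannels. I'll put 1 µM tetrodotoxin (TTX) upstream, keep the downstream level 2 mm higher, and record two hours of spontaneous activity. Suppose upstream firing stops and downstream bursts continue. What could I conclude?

I'm trusting a current of medium to keep a blocker in its place, and a blocker that strays can disable more than its target. TTX probably does reach axons inside such channels. When those axons are stimulated, most downstream responses are lost, so that experiment needs upstream CPP and CNQX, 50 µM each, to preserve conduction.

But does my question need those axons to conduct? I won't be stimulating them, and their input is exactly what I want removed. Blocking them partway along would only remove it again. Nor could a stray sodium channel blocker explain away bursts that persist. Downstream spontaneous firing holds steady for about three hours under this treatment, which covers my session.

I could conclude that the network bursts without ongoing upstream spikes. I'll use TTX as planned.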